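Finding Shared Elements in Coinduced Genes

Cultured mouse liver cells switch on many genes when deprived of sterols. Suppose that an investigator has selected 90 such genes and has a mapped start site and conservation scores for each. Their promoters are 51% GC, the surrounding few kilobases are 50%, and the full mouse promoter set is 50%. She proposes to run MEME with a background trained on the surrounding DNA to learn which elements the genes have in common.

Her proposal is sound. A local background causes trouble when promoters have an unusual composition and real sites share that bias. In an AT-rich gene family, for example, it can make AT-rich sites too unsurprising to discover, and a second search against all the species' promoters is then worthwhile. Here the targets, their surroundings and the full promoter set agree to within one percentage point of GC. The two models would be much alike, so one will do.

She should remove recent duplicates and run MEME with the local background on the 200 bases before each start site, followed by 500. Masking the leading motif and repeating the search may reveal weaker ones, provided that controls are masked to the same extent.

The candidates then receive ordinary validation for enrichment over dinucleotide-preserving shuffles, concentration near the start site, and conservation, with correction for the number tested. Sterol regulatory elements provide a natural positive control, and she should check that her settings detect them before interpreting any absence.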